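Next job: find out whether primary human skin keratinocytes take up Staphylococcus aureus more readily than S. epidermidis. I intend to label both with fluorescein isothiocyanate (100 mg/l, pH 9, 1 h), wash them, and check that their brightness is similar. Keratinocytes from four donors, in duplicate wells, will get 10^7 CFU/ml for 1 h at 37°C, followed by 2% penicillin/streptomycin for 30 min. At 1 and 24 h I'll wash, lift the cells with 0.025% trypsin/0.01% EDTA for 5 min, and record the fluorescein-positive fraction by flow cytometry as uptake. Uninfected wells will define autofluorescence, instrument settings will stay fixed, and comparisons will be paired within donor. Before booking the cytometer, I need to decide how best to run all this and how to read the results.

Fluorescent uptake assays were developed largely on professional phagocytes and rely on ingestion outweighing surface attachment. Keratinocytes ingest less avidly, and antibiotics do not remove fluorescence from attached bacteria. For attachment to explain the whole result, however, bacteria would have to survive washing and trypsin on the surface while scarcely entering. That is unlikely, because S. aureus enters keratinocytes through fibronectin-binding proteins and integrins, a route S. epidermidis largely lacks, and trypsin should release some surface organisms. Residual attachment may inflate the percentages without reversing their order.

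The method also assumes a stable label. Fluorescein dims in acidic compartments and is diluted by bacterial division. This should matter modestly at 1 hour but could matter considerably at 24 hours, when fluorescence cannot be equated with viable burden.

The plan can proceed, with S. aureus expected to give the higher positive fraction, reflecting greater uptake. The 1-hour comparison within donors should be primary, gated on live single cells, with the 24-hour reading treated as retained label. Trypan blue quenching of a parallel aliquot, or confocal sections from a few wells, would size the surface contribution before absolute percentages are reported as internalisation.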